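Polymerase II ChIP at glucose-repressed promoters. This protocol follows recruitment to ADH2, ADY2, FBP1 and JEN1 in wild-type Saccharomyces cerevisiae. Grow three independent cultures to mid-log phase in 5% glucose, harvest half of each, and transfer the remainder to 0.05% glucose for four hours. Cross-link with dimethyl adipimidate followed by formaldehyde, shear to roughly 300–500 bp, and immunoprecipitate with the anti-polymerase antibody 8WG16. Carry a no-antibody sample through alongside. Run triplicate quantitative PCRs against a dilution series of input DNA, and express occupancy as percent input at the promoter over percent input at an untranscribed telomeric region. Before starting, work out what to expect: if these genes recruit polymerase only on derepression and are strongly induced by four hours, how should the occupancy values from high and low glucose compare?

The 8WG16 antibody binds the C-terminal repeats of the largest polymerase II subunit, favouring the hypophosphorylated form that is recruited to promoters. Cross-linking fixes polymerase to nearby DNA, and fragments of 300–500 bp let a promoter amplicon report binding around the start site. Percent input corrects for the amount of chromatin and for primer differences. Dividing by the telomeric value then expresses recovery relative to a region without polymerase, so a ratio near 1 means background.

Telomeric chromatin may be recovered somewhat differently from an ordinary promoter, which could move that baseline above or below 1. However, the same region is the denominator in both halves of each culture, so a consistent bias cancels when they are compared. To hide or imitate strong induction, its recovery would have to change severalfold with glucose, which is unlikely for a region that remains untranscribed. The no-antibody sample also shows how much nonspecific DNA each locus contributes. The reference is adequate for this comparison.

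In 5% glucose, expect all four promoters to give low values, around 1. After four hours in 0.05% glucose, expect promoter recovery to rise while telomeric recovery stays low, giving occupancies roughly severalfold to tenfold or more above the repressed values. The size of the increase will differ among ADH2, ADY2, FBP1 and JEN1, but each should be clearly higher in low glucose in all three cultures, reflecting polymerase recruitment on derepression.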